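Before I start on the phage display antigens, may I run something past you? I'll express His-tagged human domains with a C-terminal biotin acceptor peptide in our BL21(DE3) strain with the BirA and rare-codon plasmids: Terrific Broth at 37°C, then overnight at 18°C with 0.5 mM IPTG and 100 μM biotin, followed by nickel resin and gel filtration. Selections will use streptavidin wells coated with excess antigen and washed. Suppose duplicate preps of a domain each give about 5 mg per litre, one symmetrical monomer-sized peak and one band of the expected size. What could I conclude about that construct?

Neither the gel nor the column reports biotin, so I wonder whether expression could outrun labelling. For a domain of roughly 20 kDa, 5 mg per litre is 0.25 μM. Your 100 μM biotin is a 400-fold excess, still ample if the cells make ten times what you recover. BirA could lag, but it is overexpressed and has all night while synthesis is slow, so I expect substantial labelling.

How low would labelling have to fall to matter? A streptavidin well holds roughly a few picomoles, while a microgram of antigen supplies about 50. Even 20% labelling would fill it, and the unlabelled protein washes away. Free biotin could compete, but nickel purification and gel filtration remove it.

I also consider soluble but misfolded protein. That usually shows up as aggregation, shoulders or degradation, so a reproducible, symmetrical monomer peak and a single band make it unlikely.

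I would conclude that the construct reproducibly gives soluble, apparently intact, monomeric antigen, probably folded and plentiful enough for selections, and I would go ahead. These results don't measure native activity or percentage biotinylation. A streptavidin gel shift would give the latter, but your capture format doesn't need complete labelling.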